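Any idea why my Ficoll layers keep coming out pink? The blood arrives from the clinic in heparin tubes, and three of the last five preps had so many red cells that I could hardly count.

My best bet is that the blood is arriving old or cold. Red cells aggregate poorly in the cold, and separation deteriorates with storage, especially overnight. Ask the clinic for room temperature transport without ice packs, and aim to process within eight hours. Comparing draw times and transport for the good and bad preps may settle it.

Next, check the gradient. Have the Ficoll and centrifuge at 18 to 20°C, dilute the blood 1:1 with PBS, and gently layer 30 mL over 15 mL. Spin at 400 × g for 30 to 40 minutes with the brake off, and harvest well clear of the red pellet.

If a fresh control sample separates cleanly alongside a promptly delivered clinic sample that stays pink, suspect the donor. Microcytic or immature red cells can remain at the interface despite good technique. Pink plasma, by contrast, means hemolysis during collection or transport.

To rescue a prep, resuspend the pellet in 3 to 5 mL of ACK buffer for 3 to 5 minutes at room temperature, then top up with PBS and wash. Glycophorin A depletion beads are the fallback for cells that resist lysis.

For counting, acridine orange/propidium iodide ignores mature red cells and gives you viability. Türk's solution works on an ordinary hemocytometer if you only need a total.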